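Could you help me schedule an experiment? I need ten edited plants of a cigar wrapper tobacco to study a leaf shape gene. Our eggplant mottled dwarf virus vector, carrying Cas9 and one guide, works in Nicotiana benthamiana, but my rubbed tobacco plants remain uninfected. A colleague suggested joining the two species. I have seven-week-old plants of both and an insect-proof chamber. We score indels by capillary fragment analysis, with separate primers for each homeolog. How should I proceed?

Most people would put a tobacco shoot on top of N. benthamiana, expecting the growing tip to import virus through the phloem. Make tobacco the rootstock instead. That can roughly triple its editing, probably because infection becomes more extensive. The evidence is narrow and the mechanism unproven, so include a few reverse grafts if you want to check your cultivar.

1. Match stems for thickness. Decapitate the tobacco, leaving several leaves and their buds, and split the stem about 1 cm deep.
2. Insert a wedge-cut, healthy N. benthamiana shoot and wrap the join.
3. Allow seven days of healing at 27°C and 80% humidity in continuous light. Then switch to 25°C and 16-hour days.
4. Rub fresh sap from vector-infected N. benthamiana onto two scion leaves and rinse them.
5. Let the tobacco side shoots grow. Symptoms should reach the scion in about two weeks and the tobacco two weeks after that.
6. About a week later, sample young, symptomatic tobacco leaves. Estimate editing for each homeolog as shifted peak area divided by total peak area, checking that your assay resolves single-base changes.
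7. Place sterilized discs from the best leaves on Murashige and Skoog medium with 1 mg/L benzylaminopurine, without selection, for four to six weeks. Root the shoots without hormone for about three weeks.
8. Size this culture on half the leaf value, because regeneration appears to favor uninfected cells. If leaves read 50%, ten edited plants require about 10 ÷ 0.25 = 40 regenerants, so raise around 60. Complete knockouts would require more.
9. Genotype every target copy and test separately for virus by RT-PCR. Keep edited plants even if infected, since their seedlings should be virus-free. After selfing, confirm virus loss and inheritance, as chimeric edits may not transmit.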